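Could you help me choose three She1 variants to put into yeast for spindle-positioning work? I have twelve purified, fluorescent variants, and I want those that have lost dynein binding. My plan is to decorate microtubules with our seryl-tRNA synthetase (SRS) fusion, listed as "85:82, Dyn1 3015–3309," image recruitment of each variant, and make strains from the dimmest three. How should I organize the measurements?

Build a fusion with Dyn1 3097–3220 grafted onto SRS's own coiled coil, and rank your variants on that. Your listed boundaries give the weak 89:82 alignment of the stalk helices. The real 85:82 fragment is four residues shorter, 3019–3309.

Your present protein binds microtubules roughly nine times less tightly than the graft. Adding more won't solve the problem, because it recruits less She1 even at equal occupancy. You would see wild-type recruitment, but you would be looking for losses from an already reduced signal.

1. Join 3097–3220 directly between 23 residues of the outgoing SRS helix and 29 residues of the return helix. Keep the globular body of SRS.

2. Prepare taxol-stabilized microtubules and treat them with fresh subtilisin at 1–2 mg/ml for 60–75 minutes at 37 °C. She1 needs tubulin's tails to bind microtubules by itself, so removing them lets you see recruitment through dynein.

3. Image She1 without any fusion to confirm that it no longer binds those microtubules.

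4. Titrate the graft at a fixed concentration of wild-type She1, and choose a level of decoration that gives clear recruitment. If you want a weak-binding comparison, titrate your old fusion alongside it.

5. Test every variant at that same She1 concentration. Compare it with wild type at equal amounts of microtubule-bound fusion, rather than equal amounts added.

If you later need dynein's native stalk, make 3019–3309 with a disulfide between K3077C and A3250C. Correcting the boundary alone gives only part of the gain in binding. Keep DTT and beta-mercaptoethanol away from that protein, since they break the bond. Its She1 recruitment relative to the graft isn't established, so give it its own wild-type reference.

For the strains you are planning now, take the three variants most impaired on the graft.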